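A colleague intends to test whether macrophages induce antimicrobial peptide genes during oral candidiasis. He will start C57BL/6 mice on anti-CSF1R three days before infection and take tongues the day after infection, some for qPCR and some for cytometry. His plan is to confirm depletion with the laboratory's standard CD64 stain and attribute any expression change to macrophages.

Confirming depletion with CD64 is customary, but in tongue it can lump macrophages with Langerin⁺ dendritic cells. Those dendritic cells are what this treatment depletes, whereas Langerin⁻ macrophage-like totals do not clearly drop. He could misassign his phenotype or wrongly conclude that the injections failed.

He should split live CD45⁺CD11c⁺MHCII⁺ cells into Langerin⁺ cells, Langerin⁻ residents (Ly6C⁻CCR2⁻) and recruits (Ly6C⁺CCR2⁺), comparing absolute numbers with infected isotype controls. Uninfected mice with and without antibody will support the resident estimate. I recommend approval once he adds these counts and makes Langerin⁺ loss his test of successful treatment.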